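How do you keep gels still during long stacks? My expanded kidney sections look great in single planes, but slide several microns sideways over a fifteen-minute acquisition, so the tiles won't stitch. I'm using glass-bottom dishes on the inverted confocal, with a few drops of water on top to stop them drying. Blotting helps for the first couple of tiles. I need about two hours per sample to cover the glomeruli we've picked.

Stick the gel down with poly-L-lysine, because it is sliding on a film of water. Cover clean glass with 0.1% solution for 20 minutes, rinse three times with water and air dry. Wick the fully expanded gel's underside dry and lower it, tissue side down, in one go. Repositioning spoils the grip, so coat spare dishes.

Skip the drops on top, which creep underneath. Instead, put wet tissue around the dish's inside edge, seal the lid with Parafilm and allow 20 minutes on the stage. Image one landmark five minutes apart before starting, and use 15 to 20% tile overlap.

If it still slides, surround it with 2% low-melting agarose in water. Landmarks moving closer together indicate drying. Acquire each glomerulus separately, so one slip won't cost the whole run.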